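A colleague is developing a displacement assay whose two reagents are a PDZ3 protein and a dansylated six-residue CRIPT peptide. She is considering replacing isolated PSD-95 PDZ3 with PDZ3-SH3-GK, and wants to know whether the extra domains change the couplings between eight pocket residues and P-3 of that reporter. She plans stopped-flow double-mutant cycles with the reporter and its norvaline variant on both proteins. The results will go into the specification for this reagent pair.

The plan is sound as written. A short dansylated CRIPT peptide does deserve a second look, because the largely opposite maps it gives for these two proteins become weaker and more alike with a natively extended peptide. Anyone using it as a stand-in for CRIPT, or to claim that SH3 and GK rewire PDZ3 generally, would need both lengths.

Here the dansylated hexapeptide is itself the reagent being characterized. A difference peculiar to that complex is exactly what belongs in its specification, and using the same reporter with both proteins already controls the comparison. A longer peptide would double the work to describe something the assay doesn't contain.

She should get each Kd from koff/kon, pairing the fast phases if the larger protein binds biphasically. She can then compute the eight couplings per protein and subtract the isolated values from the multidomain ones. Several complete repeats will supply errors to propagate, and if those are near 0.1 kcal/mol per coupling, differences below about 0.3 should not be claimed. I recommend going ahead with the hexapeptide alone.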